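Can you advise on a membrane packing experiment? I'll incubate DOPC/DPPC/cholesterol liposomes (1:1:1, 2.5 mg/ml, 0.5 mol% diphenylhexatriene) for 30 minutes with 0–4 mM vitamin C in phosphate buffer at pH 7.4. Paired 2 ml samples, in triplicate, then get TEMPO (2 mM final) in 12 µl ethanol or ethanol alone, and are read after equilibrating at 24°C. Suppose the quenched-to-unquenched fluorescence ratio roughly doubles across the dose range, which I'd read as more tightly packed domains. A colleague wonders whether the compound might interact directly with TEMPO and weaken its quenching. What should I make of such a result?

Let's follow the TEMPO. We add 4 µmol to each sample, intending it to enter disordered lipid and quench diphenylhexatriene there, leaving probe in ordered domains bright. The accompanying ethanol is only 0.6% and is matched, so we can set it aside.

Quenching requires TEMPO to remain a radical, however, and it first meets up to 8 µmol of ascorbate. Ascorbate readily reduces it to the non-quenching hydroxylamine, within minutes at these concentrations. Each ascorbate can supply two electrons, so roughly 1–2 mM could remove most of our quencher. The membrane offers little shelter because TEMPO exchanges rapidly with water, and air oxidation is unlikely to exhaust the ascorbate in 30 minutes.

At the detector, our TEMPO sample therefore brightens while its ethanol partner barely changes. The ratio climbs towards one, easily doubling from a starting value of 0.5 or less with no change in packing.

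So your colleague is very probably right, and we should read the result as chemical loss of TEMPO. We can confirm that by watching its EPR signal or visible absorbance disappear with ascorbate in buffer. To assess packing, we should use diphenylhexatriene anisotropy or Laurdan generalised polarisation without TEMPO.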